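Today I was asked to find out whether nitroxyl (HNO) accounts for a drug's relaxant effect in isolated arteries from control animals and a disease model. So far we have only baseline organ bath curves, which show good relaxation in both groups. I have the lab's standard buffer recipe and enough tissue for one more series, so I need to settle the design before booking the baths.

I should put EDTA in all the buffer, starting at 26 µM, before using L-cysteine to scavenge HNO. Simply adding cysteine to unchelated Krebs could waste the series. In healthy rat mesenteric arteries it can then fail to block a real HNO donor, despite working in diabetic ones. I could end up with a meaningless negative and an apparent disease mechanism.

That evidence is narrow, covering one donor and one vascular bed, so each of my groups needs Angeli's salt as its own positive control. Both it and the drug get full curves, untreated and five minutes after 3 mM cysteine.

I'll take control pEC50 minus cysteine pEC50 and raise ten to that power for the fold shift. I'll also compare maxima, with confidence intervals for both differences, since a loss of either potency or maximal relaxation qualifies.

Blocking both agents would favor HNO without settling it. Blocking just the control would weigh against extracellular HNO. Blocking neither would send me back to troubleshoot the assay.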